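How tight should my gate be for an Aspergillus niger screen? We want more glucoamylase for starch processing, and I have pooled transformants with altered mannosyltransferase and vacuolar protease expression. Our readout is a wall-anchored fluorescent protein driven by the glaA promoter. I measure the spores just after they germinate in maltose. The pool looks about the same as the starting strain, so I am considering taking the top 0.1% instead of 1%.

Your targets affect glycosylation and degradation, yet your cells have barely begun secreting. Their advantages may not show yet, so tighter gating could just select noise.

Track extracellular glucoamylase over several days and harvest once it climbs steeply. Convert pool and parent mycelium to protoplasts, stabilize them in about 1 M sorbitol, and gently sort events brighter than the parent. In Trichoderma, a surface reporter leaves sortable fluorescence after wall removal. Applying this to Aspergillus is an extrapolation, so check the signal against reporter-free protoplasts and assay supernatants from regenerated clones.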